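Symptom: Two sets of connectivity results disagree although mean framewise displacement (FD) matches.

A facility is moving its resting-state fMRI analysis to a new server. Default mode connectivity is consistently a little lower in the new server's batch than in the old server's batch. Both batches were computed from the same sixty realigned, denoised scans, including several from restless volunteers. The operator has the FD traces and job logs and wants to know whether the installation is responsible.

Diagnosis: Matching mean FD can conceal a motion confound when batches contain different people or sessions, whose movements may differ in spikiness or timing. Here both batches use the same scans, so every property of head motion is identical. The discrepancy comes from the computation, and extra motion covariates are unnecessary.

Fix: Compare the outputs scan by scan as usual. Check software versions, atlas files, filter settings and whether correlations were Fisher transformed. Find the first step at which intermediate files diverge, align its settings, and rerun.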